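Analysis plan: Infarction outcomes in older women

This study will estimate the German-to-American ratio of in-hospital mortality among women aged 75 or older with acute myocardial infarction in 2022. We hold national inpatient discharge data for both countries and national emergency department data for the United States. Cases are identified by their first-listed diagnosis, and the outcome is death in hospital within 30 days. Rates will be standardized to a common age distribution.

These records originate as bills. A woman who dies soon after reaching hospital normally generates an inpatient bill in Germany but may generate an outpatient bill in America. Comparing inpatients alone therefore penalizes Germany's fuller recording.

We will first divide inpatient deaths, D, by inpatient cases, N. We will then recalculate American mortality as (D + E)/(N + E), where E counts eligible women who died in the emergency department without admission. Emergency patients released or transferred will not be added. The German rate will stay unchanged, and both ratios will appear side by side.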